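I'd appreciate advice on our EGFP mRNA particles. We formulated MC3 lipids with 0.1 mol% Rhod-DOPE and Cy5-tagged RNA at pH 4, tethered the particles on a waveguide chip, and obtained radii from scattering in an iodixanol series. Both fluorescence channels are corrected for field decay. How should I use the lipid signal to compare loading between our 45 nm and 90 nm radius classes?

The usual first move is to read Cy5/rhodamine as cargo per area and expect it to double. Expect little change instead, even with equally dense loading. Rhod-DOPE tends to report volume, probably because its negative charge gets it trapped with cationic MC3 and RNA during mixing.

Exclude empty particles and fit log intensity against log radius in each channel. If both slopes approach 3, read the ratio as cargo per volume. The evidence spans few formulations, so also run a fluorescent PEG-lipid batch, where area scaling should give a slope near 2.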